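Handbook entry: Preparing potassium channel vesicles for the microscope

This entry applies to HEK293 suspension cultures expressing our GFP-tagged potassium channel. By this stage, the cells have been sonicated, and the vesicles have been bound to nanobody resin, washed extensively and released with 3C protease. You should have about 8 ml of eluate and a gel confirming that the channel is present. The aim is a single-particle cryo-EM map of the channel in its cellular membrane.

Washed vesicles can still image poorly, probably because smaller contaminants raise the background.

1. Concentrate to 0.5 ml and spin at 10,000g for 2 minutes to remove aggregates. Do not freeze yet, because concentrators retain everything above their cutoff.
2. Run a cold Superose 6 Increase 10/300 column in elution buffer, which delays the smaller material.
3. Pool the void, around 8.5–9 ml, because vesicles emerge there together.
4. Concentrate to about 30 µl and freeze immediately.
5. Compare with pre-column eluate at matched vesicle concentration and ice thickness, since evidence for the benefit is limited.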